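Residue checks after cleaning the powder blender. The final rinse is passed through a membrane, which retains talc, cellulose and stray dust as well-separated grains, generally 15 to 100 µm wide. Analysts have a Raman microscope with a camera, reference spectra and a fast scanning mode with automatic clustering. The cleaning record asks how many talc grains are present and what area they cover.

1. Image the membrane in darkfield and segment it with local thresholds. Fast clustered scans discard weak spectra, particularly along grain borders, so number could read twofold low and area threefold.
2. Confirm the segmentation against manual outlines, because every size depends on it.
3. Give each grain one 20 s acquisition near its middle to obtain a dependable reference match.
4. Enter the number of talc matches and their combined optical area, which includes the borders.
5. Compare both approaches on one field, as not every laboratory sees this shortfall.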